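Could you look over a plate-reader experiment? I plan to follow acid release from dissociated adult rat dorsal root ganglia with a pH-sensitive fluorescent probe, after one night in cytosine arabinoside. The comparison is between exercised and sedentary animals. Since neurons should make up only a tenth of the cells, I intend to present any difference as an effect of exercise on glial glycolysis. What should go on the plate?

Include neuron-depleted wells for both groups. In flux assays of such cultures, the non-neuronal majority acidifies little on its own, probably because these cells are much smaller than neurons.

Soon after seeding, rinse sister wells repeatedly with medium to dislodge most neurons. Read them beside intact wells the next day, then count cells with NeuN and DAPI. Multiply the rinsed wells' rate per non-neuronal cell by the intact wells' non-neuronal count, and divide by the intact rate. If this rough share cannot account for the exercise effect, keep the mixed cultures and drop the glial interpretation.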